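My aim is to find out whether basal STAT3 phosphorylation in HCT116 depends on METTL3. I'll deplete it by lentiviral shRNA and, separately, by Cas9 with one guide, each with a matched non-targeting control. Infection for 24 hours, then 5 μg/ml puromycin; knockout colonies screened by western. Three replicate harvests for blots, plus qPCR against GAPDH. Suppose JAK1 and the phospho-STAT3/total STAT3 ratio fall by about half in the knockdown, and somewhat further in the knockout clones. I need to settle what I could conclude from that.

My first thought is that the hairpin or guide could hit another gene. Either might, but they use different sequences and mechanisms, so both would have to lower JAK1 and STAT3 phosphorylation by separate accidents. That seems unlikely. Clonal variation could explain the extra drop in the knockouts, but hardly the drop in the knockdown pool too.

Next I wonder what the handling does. Lentivirus can provoke transient interferon signalling, and puromycin blocks translation, which could deplete JAK1 or its short-lived regulator SOCS3. But my controls receive the same virus exposure and selection, and resistant cells inactivate the drug. A twofold artefact would need markedly unequal stress in both systems, including clones expanded for weeks after infection. I don't expect that. GAPDH normalisation can't affect my phospho/total ratio either.

I also consider the culture itself, because cell contact and conditioned medium can raise phospho-STAT3, and depleted cells may grow more slowly. A large density gap could contribute appreciably, but harvesting at similar confluence and time after feeding should keep that small.

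Provided my blots confirm METTL3 depletion, I could conclude that basal STAT3 phosphorylation in HCT116 partly depends on METTL3, which also supports JAK1 abundance. The larger knockout effect fits a dose response without proving one. I couldn't yet say that JAK1 mediates the effect, or that its mRNA is a direct methylation target. Restoring JAK1 would test mediation, and rescue with wild-type versus catalytically inactive METTL3 would test the need for methyltransferase activity.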